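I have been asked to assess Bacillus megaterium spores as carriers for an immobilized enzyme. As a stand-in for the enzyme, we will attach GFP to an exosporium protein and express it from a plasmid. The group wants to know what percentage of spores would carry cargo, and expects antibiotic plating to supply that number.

Plating would tell me which viable spores carry the marker. The cargo comes from the mother cell, so I need to look at it directly. In Bacillus anthracis Sterne, plasmid-borne exosporium fusions leave some spores dark, often many in bench experience, despite nearly complete marker retention. The cause is unknown. Mine is another species, which makes this something to check.

I'll pick a few hundred spores in brightfield and score their fluorescence against untagged spores. For labeled fraction p among n spores, the standard error is sqrt(p(1 − p)/n). I'll also plate the same batch without antibiotic and patch colonies onto selective plates, then repeat with independent preparations.

Nearly complete labeling would let me keep the plasmid. Matching dark and drug-sensitive fractions would call for better plasmid maintenance. A clear excess of dark spores would send me to a single chromosomal copy under the native promoter, accepting a dimmer signal and counting again.

The percentage I give the group will come from the microscope count.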